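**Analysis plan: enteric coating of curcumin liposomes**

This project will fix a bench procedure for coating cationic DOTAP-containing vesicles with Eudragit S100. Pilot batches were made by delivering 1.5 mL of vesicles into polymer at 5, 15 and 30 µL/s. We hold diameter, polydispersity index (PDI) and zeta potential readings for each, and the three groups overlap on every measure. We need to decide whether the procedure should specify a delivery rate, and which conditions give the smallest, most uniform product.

The pilot cannot decide this question, because its additions lasted 50 to 300 seconds and may all have aggregated to a similar degree. The likely cause is that vesicles coated early become negative and attach to positive vesicles still being delivered. Our primary comparison will therefore be slow versus nearly instantaneous delivery.

1. **Establish the reference.** We will record diameter, PDI and zeta potential for each uncoated stock.

2. **Fix the other conditions.** Vesicles at 5 mM lipid will enter an equal volume of 2.5 mg/mL S100 in 100 mM phosphate, pH 8. Stirring will run at 1000 rpm for 30 minutes on ice.

3. **Run three arms.** We will prepare three independent batches each at 5 µL/s, at 250 µL/s and by one rapid injection. Duration, calculated as volume divided by rate, is 300 seconds for the first arm and six for the second. Injections will be timed.

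4. **Compare outcomes.** We will subtract the reference diameter and PDI from each batch's values and judge differences between arms against variation between batches. Zeta potential will only verify adsorption, since it hardly tracks delivery rate.

5. **Apply the decision rule.** We will specify the arm with the smallest reproducible increases. Rate will be declared unimportant only if even the fastest delivery offers no improvement.

6. **Address remaining aggregation.** We will separately try faster stirring, less concentrated vesicles and more cationic lipid. We will also test S100 below and above 2.5 mg/mL, changing nothing else. Scarce polymer promotes aggregation, but a benefit above that concentration is not established.

7. **Image the selected product.** Electron microscopy will check for clusters, which can persist despite a low PDI.

Support for rapid delivery is limited to one bench formulation, and its mechanism is inferred. We will therefore treat 250 µL/s as a trial setting and claim no threshold or optimum beyond what we measure.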